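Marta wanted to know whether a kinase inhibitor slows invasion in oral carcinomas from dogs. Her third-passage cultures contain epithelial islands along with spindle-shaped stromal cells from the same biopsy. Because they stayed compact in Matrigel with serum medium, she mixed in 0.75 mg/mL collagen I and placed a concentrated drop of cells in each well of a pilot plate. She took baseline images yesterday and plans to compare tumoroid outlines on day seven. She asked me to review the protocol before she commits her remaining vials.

Take the collagen out and use Matrigel alone at 4 mg/mL. Those spindle cells are probably cancer-associated fibroblasts. Collagen activates them, and when packed into a spot they can pull the gel apart in about five days, before Marta's endpoint. A contracting spot also looks smaller, which she could mistake for the inhibitor working. Using less is no sure remedy, since no safe dose is known.

The medium can provide the invasive stimulus. She should grow the fibroblasts to 80–90% confluence in DMEM/F12 with 10% fetal bovine serum, then collect, centrifuge and filter their medium at 0.22 µm. Mixed 1:1 with complete Endothelial Cell Growth Medium 2, this supports both invasion and the stromal cells.

For each well of a 96-well plate, she should set 30 µL of Matrigel for two hours, add 10 µL more, and inject 5,000 cells in 5 µL before it sets.

The recipe rests on limited experience with human tumours. Untreated wells from each dog should therefore run all seven days first, to confirm that the cells invade and the gel stays intact.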